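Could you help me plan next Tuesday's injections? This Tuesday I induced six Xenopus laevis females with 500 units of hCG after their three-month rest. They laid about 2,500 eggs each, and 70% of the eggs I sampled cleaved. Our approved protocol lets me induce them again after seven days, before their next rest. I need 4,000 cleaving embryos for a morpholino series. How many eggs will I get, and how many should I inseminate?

Expect about 15,000 eggs again. The ovary holds oocytes at every stage, so one ovulation does not measurably shrink the next clutch. Any shortfall is more likely to be in fertilisation.

Multiply this week's cleavage proportion by 0.65, which gives 0.65 × 0.70, or about 0.45. Divide your target by that figure: 4,000 / 0.45 means inseminating roughly 8,900 eggs. Assuming 70% again would lead you to inseminate only 5,700, which could leave you with about 2,600 embryos.

Prepare about one and a half times the dishes you would otherwise use, with sperm to match. Draw on all six females and keep their clutches apart, because any one can fail. Score about 200 eggs per clutch at first cleavage, and fertilise more if you are short.

The fall in cleavage is less certain than the steady egg supply, and 0.65 is a cautious guess at a starting rate as high as yours. Over several cycles, divide mean second-week cleavage by mean first-week cleavage and adopt that ratio. Fertilising eggs from rested females with the same sperm that day will help you recognise a bad day.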